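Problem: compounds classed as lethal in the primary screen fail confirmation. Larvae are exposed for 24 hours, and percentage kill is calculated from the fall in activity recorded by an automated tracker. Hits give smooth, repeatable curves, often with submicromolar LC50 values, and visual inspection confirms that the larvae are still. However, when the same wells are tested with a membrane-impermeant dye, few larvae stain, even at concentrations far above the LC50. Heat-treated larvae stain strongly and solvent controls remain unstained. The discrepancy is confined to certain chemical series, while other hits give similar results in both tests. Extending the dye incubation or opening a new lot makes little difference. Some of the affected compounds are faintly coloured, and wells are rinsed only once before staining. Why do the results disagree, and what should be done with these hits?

Most likely these compounds paralyse the larvae without killing them. The tracker measures movement, whereas the dye measures membrane damage, so a paralysed larva scores as dead in one and alive in the other. Worms can stay alive for days at concentrations far above those that stop them moving, so neither complete stillness nor a low apparent LC50 tells you how many have died. Potent, repeatable effects confined to particular series fit a neuromuscular action or possibly energy depletion.

Two other explanations are worth checking:

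- Death may be slow, or may leave the cuticle impermeable at 24 hours. Staining should then increase with longer drug exposure, so extend it to 72 hours.
- Residual coloured compound may quench the dye signal. To test this, incubate heat-killed larvae with the top concentration, then rinse and stain as usual. If staining is weaker than in heat-killed controls, increase to three or four washes.

The most informative experiment is a washout. Expose larvae at about one and ten times the apparent LC50, wash thoroughly, and score movement and staining after 2, 24 and 48 hours in fresh medium. Include solvent, heat-killed and known paralytic controls, such as levamisole for nematodes. Recovery demonstrates reversible paralysis, while increasing staining indicates delayed death. Larvae that remain still and unstained are unresolved, so test their ability to develop or add a live stain such as fluorescein diacetate, checking it on your controls first. Low ATP alone would not prove death.

Keep the hits, since several successful anthelmintics act by paralysis. Report the values as motility EC50s, calculate percentage kill only from the viability test, reserve "lethal" for confirmed killing, and prioritise by potency, persistence after washout and selectivity over mammalian cells.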